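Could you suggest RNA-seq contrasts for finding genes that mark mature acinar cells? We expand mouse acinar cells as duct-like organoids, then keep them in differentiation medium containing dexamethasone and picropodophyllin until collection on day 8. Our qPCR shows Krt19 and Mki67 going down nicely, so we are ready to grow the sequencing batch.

Both drugs are still present at collection, so your "mature" samples may be poorly matured. These compounds launch redifferentiation but later restrain enzyme expression, even as Krt19 and Mki67 decline.

For the sequencing batch, supply 10 µM dexamethasone and 0.2 µM picropodophyllin on days 0 and 2 only. Switch completely to differentiation medium without them on day 4, and refresh it on day 6. Before making libraries, verify that Amylase and Cpa1 climb after withdrawal. Then contrast day 8 with day 4, including fresh acini as a benchmark because recovery is incomplete.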